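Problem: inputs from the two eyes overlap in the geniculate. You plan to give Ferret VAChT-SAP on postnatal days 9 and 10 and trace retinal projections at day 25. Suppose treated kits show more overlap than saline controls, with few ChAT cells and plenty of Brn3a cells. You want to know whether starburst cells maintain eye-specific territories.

This treatment also removes about nine in ten horizontal cells from central ferret retina, matching the starburst loss. Selective antibody staining and surviving ganglion cells do not exclude that damage.

Section treated and control retinae, add calbindin, calretinin and recoverin to your panel, and compare cell counts through all layers at matched eccentricity. Score horizontal cells at the outer margin of the inner nuclear layer, and record retinal thickness. Because counts cannot assign the overlap to one missing class, attribute it to VAChT-SAP treatment and describe the multiclass lesion as a general disruption of retinal circuitry.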